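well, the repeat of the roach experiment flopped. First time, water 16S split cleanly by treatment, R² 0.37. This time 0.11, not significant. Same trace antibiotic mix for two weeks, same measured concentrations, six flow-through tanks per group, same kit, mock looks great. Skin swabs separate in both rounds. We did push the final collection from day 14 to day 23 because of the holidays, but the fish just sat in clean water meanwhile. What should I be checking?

Those nine days in clean water are the likeliest cause. Flow-through replaces the water quickly, so a shift from trace antibiotics can fade within a week while skin communities stay altered. You probably compared exposure in round one with washout in round two.

- Confirm from the logs when dosing stopped relative to each collection.
- Sequence any round two filters from day 14 or just before. Separation from same-day controls would support washout. Earlier filters may show little, as trace doses can take two weeks to shift water clearly.
- If the day 14 filters also show nothing, compare flow, temperature and inlet water between rounds, and check whether one odd tank drives either result.

If nothing was saved, report this as a washout time point with no detectable water difference and a persistent skin effect. Next time, sample at baseline, day 14 before dosing stops, and days 16 and 23. Filters can wait in the freezer over holidays.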